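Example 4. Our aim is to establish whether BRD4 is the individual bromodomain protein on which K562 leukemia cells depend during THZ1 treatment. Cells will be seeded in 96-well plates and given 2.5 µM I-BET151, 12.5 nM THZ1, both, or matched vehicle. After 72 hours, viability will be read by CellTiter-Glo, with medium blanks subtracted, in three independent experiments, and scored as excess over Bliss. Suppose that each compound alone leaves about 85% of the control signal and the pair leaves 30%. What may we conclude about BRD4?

We cannot conclude that BRD4 is the protein responsible. We can conclude that I-BET151 and THZ1 act synergistically at these doses.

Independent action predicts 0.85 × 0.85, or about 72% of the control signal. The observed 30% gives an excess over Bliss of about 42 percentage points, which is a large interaction.

However, I-BET151 binds the bromodomains of BRD2, BRD3 and BRD4 with broadly similar potency, and at 2.5 µM it will engage all three. K562 cells express all three, so the same result could arise from dependence on BRD2, BRD3, BRD4 or a combination. BRD4 is a sensible candidate given its role in transcriptional elongation, but neither replication nor another pan-BET inhibitor can single it out.

To do that, we should deplete each protein separately, by inducible knockdown or degron tagging, confirm selective loss, and measure sensitivity to THZ1. Partial depletion is useful because complete BRD4 loss may itself stop growth. If only BRD4 depletion reproduces the sensitisation, and restoring BRD4 reverses it, we may assign the dependence to BRD4.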